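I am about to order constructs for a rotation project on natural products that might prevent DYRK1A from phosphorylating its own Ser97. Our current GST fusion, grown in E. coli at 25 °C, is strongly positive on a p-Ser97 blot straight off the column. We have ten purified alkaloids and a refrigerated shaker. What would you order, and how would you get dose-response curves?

Order Y319E in a cold-shock vector, with N-terminal GST and C-terminal Twin-Strep tags, and set that shaker to 6 °C for induction. Y319D also works, but putting either acidic residue at Tyr321 makes the protein aggregate.

The pairing of mutation and temperature matters most. Your present protein modified Ser97 as it folded, and removing the phosphate will not let it repeat the event. Chilling wild type gives a faint band that ATP cannot strengthen. The reaction appears to need prior activation-loop tyrosine phosphorylation, which Y319E stands in for.

Induce with 1 mM IPTG for 24 hours, then purify in the cold on Strep-Tactin followed by glutathione beads. Prepare wild type alongside, and verify that only the mutant gains p-Ser97 with ATP.

Use 0.5 pmol of bead-bound kinase per 100 µl reaction at 37 °C. Allow 30 minutes with alkaloid in 1% DMSO, another 30 with 0.1 mg/ml BSA, and two hours with 100 µM ATP. Blot, subtract the no-ATP signal from every lane, divide by the corrected vehicle signal, and fit a four-parameter logistic curve. Retest hits on wild type in cells, dosing before induction.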